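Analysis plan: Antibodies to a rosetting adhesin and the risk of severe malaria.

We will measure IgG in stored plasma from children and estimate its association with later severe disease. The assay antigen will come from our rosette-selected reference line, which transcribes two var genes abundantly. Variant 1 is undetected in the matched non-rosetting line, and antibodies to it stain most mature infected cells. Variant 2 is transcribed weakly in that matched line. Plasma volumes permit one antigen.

We will establish the antigen's function before thawing any plasma. Variant 1 could be a passenger displayed beside the adhesin, despite its exclusivity and staining, in which case we would measure the wrong antibodies. Both NTS-DBLα domains will therefore be tested in parallel for erythrocyte binding, and IgG against each for surface staining and rosette disruption, with irrelevant-variant controls. The variant passing all three will become the antigen. Because evidence for co-display is limited, we will also check it by two-color staining.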